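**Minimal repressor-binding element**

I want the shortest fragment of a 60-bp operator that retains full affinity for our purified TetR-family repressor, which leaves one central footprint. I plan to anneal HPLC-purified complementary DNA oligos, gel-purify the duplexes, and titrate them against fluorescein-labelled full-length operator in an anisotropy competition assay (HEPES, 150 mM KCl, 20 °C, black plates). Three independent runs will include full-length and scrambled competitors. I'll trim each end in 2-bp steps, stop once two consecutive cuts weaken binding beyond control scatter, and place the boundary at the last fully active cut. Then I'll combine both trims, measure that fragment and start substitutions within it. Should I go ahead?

Each competitor starts as two strands, so we first need to ask whether it reaches the repressor as a duplex. TetR-family operators are usually inverted repeats, which lets each strand fold into a hairpin. That would lower the true duplex concentration and mimic weaker binding. However, gel purification should remove hairpins and leftover single strands, and HPLC limits truncated oligos that would blur our 2-bp steps.

Could the purified duplex come apart in the well? A typical site for this family is roughly 15 to 30 bp, and duplexes of that length should generally stay paired at 20 °C in 150 mM KCl. Conversion to hairpins requires extensive opening and should be slow. The ends will fray, so we may need a few base pairs beyond those the protein reads. Since we want the shortest fragment with full affinity, those supporting pairs legitimately belong in the answer.

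Once mixed, the repressor can bind the probe, the competitor's operator or nonspecific DNA. The scrambled competitor reports on nonspecific binding, which the salt should keep modest. Fluorescein could affect binding, but every unlabelled fragment faces the same probe and is compared with unlabelled full-length operator. Modest protein loss to the plate should likewise be shared. Very tight binding could compress small differences between competitors, but a weakened fragment must still compete against intact operator, so a meaningful loss should shift its curve.

Finally, we turn those curves into boundaries. One central footprint makes a separate outlying site unlikely, and requiring two consecutive weakened cuts protects against one odd duplex. The two flanks might compensate for each other, making trims that are harmless separately harmful together, but we measure the combined fragment before starting substitutions.

I am fairly confident that these risks are either small under these conditions or already covered by the design, so we should go ahead as planned.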